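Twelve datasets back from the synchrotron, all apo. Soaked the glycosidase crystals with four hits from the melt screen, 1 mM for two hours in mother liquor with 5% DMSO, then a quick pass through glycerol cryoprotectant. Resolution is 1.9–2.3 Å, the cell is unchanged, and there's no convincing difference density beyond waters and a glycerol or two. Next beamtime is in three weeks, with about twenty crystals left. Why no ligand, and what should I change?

My best bet is that glycerol displaced your ligands while the ligand-free cryoprotectant washed them out. Glycerol mimics sugar hydroxyls, so first check whether yours sit in the active site.

1. To prevent competition and washout, include ligand in every solution and cryoprotect with oil, more PEG or a cryosalt, as your condition allows. Avoid sugars and ethylene glycol.
2. Occupancy may be too low at 1 mM. Try 5 to 20 mM, solubility permitting, for two hours and overnight, testing DMSO tolerance on a poor crystal.
3. The mother liquor may weaken binding, or the hits may be false. Repeat the melts at the crystallization pH, with and without glycerol, and confirm by inhibition assay or ITC.
4. Packing may block the site or a necessary loop movement. Inspect symmetry mates in your existing structures, and cocrystallize if access looks restricted.

I'd spend twelve crystals on the best two confirmed hits, three on a known inhibitor as a positive control, and the rest on tolerance tests and seeds. Set up seeded cocrystallization this week with 1 to 2 mM ligand so the fallback has time to grow.

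Keep the twelve apo datasets, since they can contribute to a PanDDA background model for finding weak binders, although you'll want about thirty or more.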